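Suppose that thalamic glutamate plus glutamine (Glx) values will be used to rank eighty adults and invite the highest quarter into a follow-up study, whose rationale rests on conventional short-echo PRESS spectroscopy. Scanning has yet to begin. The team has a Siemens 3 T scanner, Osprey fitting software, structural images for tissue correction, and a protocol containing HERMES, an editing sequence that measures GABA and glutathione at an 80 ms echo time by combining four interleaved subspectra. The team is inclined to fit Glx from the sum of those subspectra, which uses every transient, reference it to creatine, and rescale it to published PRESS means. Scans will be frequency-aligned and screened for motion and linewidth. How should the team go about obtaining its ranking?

What has to carry over from PRESS is the order of these eighty people. Can rescaling to published means secure that? It cannot, since a common multiplier or offset leaves every rank unchanged. The question is whether summed HERMES Glx follows the same individual differences as short-echo Glx.

Using every transient helps with noise, but is the sum really a conventional spectrum? At 80 ms, the coupled glutamate and glutamine signals have dephased considerably, and the GABA editing pulse near 1.9 ppm also touches their resonances near 2.1 ppm in half the transients. A matched basis set can model the average behaviour. Yet frequency drift changes what that pulse does during acquisition, and alignment afterwards cannot undo it. Relaxation adds further variation: for a T2 near 180 ms, a ten percent difference changes the signal by about four percent at 80 ms, against under two percent at 30 ms. The macromolecular background and the relative weighting of glutamine also differ.

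Would such small discrepancies matter? True Glx differences between adults are themselves modest, and the thalamus, being deep and relatively iron-rich, gives broader lines that make fitting harder. A cutoff then turns small errors into different invitations. Even with a correlation of 0.9 between methods, about five of the twenty invitees would change, and at 0.5 about half would. Nothing here establishes either level of agreement.

Could creatine referencing rescue it? That cancels shared scaling factors, but creatine's singlet does not share Glx's coupling behaviour. Motion and tissue composition worry me less, given the screening and structural images.

Since scanning has not begun, the team should add a short-echo PRESS acquisition in the same thalamic voxel, costing several minutes per person, and rank on its Glx, keeping HERMES for GABA and glutathione. Results on agreement with PRESS differ between laboratories, and I cannot predict the exact disagreement here, but I am fairly sure that the summed spectra carry a substantial risk of selecting the wrong people.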